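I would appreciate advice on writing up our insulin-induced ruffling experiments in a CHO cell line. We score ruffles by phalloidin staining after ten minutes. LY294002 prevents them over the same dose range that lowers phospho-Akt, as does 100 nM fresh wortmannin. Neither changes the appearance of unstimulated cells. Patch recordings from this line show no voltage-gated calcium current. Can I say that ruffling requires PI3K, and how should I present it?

Yes, the ordinary reading holds. Inhibitor hits mislead when the drugs stop a response through some other target that they share. LY294002 and the PKC inhibitor Go6983, for instance, both reportedly affect L-type calcium channels. In cells carrying those channels, even clean blots need support from unrelated inhibitors, activators and channel blockers. Your recordings show that this route is absent, so nifedipine and diltiazem would add nothing. You also already have agreement between two unrelated compounds at doses that inhibit PI3K.

Go ahead with the figure as follows.

1. Calculate the fraction of ruffling cells in each condition, treating each independent culture as one replicate.
2. Plot ruffling and phospho-Akt, normalised to total Akt, against the same LY294002 dose axis.
3. Put the wortmannin result beside those curves, along with the vehicle and unstimulated controls.
4. State that insulin-induced ruffling requires PI3K activity in this line.

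Label the step simply as PI3K in your diagram, because these broad inhibitors do not identify the isoform responsible.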